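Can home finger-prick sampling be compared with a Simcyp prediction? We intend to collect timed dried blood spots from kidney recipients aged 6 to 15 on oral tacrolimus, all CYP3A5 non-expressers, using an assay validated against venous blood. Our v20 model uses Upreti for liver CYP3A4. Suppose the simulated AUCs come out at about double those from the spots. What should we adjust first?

Most people would raise liver clearance, but look at the gut first. Upreti in v20 comes with intestinal CYP3A4 fixed at the adult level, a pairing that roughly doubles predicted oral tacrolimus AUC relative to observations in paediatric kidney recipients. Give the gut the same Upreti parameters as the liver. Most of the AUC error goes, leaving high peaks and slightly low troughs. Since labs get differing results, test flat and Upreti gut curves against your spot-derived AUCs, peaks and troughs by age. Leave the liver untouched while you run that comparison.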